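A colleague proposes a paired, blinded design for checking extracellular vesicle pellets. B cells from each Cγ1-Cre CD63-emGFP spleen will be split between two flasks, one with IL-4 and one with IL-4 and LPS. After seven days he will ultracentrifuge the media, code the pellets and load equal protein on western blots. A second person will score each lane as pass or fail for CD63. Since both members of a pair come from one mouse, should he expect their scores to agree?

He should expect many pairs to disagree. Splitting a spleen controls for the animal, and coding controls for the scorer, but the flasks still differ in stimulus, which determines the markers seen. LPS with IL-4 yields strong CD63, CD81 and CD9. IL-4 by itself reliably yields only CD9. The CD63 gap is probably due in part to the combined stimulus switching on the reporter more efficiently, but substituting CD81 would not rescue the design.

I recommend scoring CD9 instead. He should also incubate a flask of the same serum-containing medium without cells and pellet it with the others. Its lane should represent the same medium volume as the IL-4-only lane, with all samples run non-reduced. On the first pair, he can probe all three markers to confirm the pattern with his antibodies.

CD9 that is no stronger than the blank cannot qualify a pellet, and even a stronger band does not rule out debris. The scorer should pass lanes with CD9 clearly above the blank and should not fail any for absent CD63.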